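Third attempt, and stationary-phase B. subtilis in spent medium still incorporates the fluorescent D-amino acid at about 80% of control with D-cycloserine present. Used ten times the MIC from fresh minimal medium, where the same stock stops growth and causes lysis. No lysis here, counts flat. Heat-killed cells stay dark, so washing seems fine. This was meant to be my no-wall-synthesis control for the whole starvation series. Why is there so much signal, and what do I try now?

Most likely the label is entering existing wall. Transpeptidases swap fluorescent D-amino acids into peptidoglycan outside the membrane, whereas D-cycloserine blocks precursor synthesis inside, so labelling can continue without new wall. Heat killing destroys those enzymes, and non-growing cells wouldn't be expected to lyse. The other possibility is that the drug works poorly in spent medium, because released D-alanine competes with it or uptake has fallen. Ten times the MIC for growing cells doesn't guarantee a block in starved ones, and flat counts can't tell you either way.

Next, split one culture and pretreat for 15 minutes with nothing, D-cycloserine, ampicillin at 100 µg/ml, or ampicillin plus meropenem at 10 µg/ml to cover L,D-transpeptidases. Keep the drugs present during a five to ten minute pulse, and include the probe's L-isomer for background in live cells. Loss of signal with the beta-lactams shows that labelling is transpeptidase dependent, although it won't distinguish exchange from synthesis.

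Alongside, put exponential cells into filtered spent medium with nutrients restored, with and without D-cycloserine. If the treated cells grow, the medium is protecting them. If they don't, the drug could still be failing in starved cells.

For the series, use the beta-lactam condition as your labelling baseline if it goes dark, and describe the signal as transpeptidase activity. To claim new synthesis, use a clickable D-alanine dipeptide, which enters through the cytoplasmic pathway, or follow radiolabelled N-acetylglucosamine into isolated wall. The dipeptide bypasses D-cycloserine, so try vancomycin and an inhibitor of a different step, such as fosfomycin, in separate cultures. Choose as your control one that suppresses incorporation in your starved cells without lowering viable counts.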